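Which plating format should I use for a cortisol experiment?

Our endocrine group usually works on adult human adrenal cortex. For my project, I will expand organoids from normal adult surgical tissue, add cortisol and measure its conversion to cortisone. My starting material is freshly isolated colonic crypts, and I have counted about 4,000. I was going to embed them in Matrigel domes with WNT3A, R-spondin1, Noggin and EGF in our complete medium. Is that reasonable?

A hasty answer would see cortisol and adult tissue and wrongly tell you to abandon the gel. That advice applies to primary adult adrenocortical cells, which divide little and form organoids by aggregating. They are best grown floating, since domes tend to give adherent growth and heavy losses at passaging.

You have colonic crypts, whose stem cells can each generate an organoid and thrive with matrix support. Go ahead and mix them into cold Matrigel, set the domes at 37°C, overlay with medium and passage as usual.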